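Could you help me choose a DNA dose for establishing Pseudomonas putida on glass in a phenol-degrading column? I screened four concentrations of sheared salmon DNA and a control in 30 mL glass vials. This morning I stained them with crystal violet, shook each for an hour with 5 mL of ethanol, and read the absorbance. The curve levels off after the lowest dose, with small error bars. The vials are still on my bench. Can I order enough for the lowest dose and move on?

Keep those vials, because your choice depends on whether the plateau is real. Higher doses could produce layers that bind more dye but give up a smaller share to ethanol. That would flatten the curve without widening the error bars.

1. Drain the vials and look for purple against white paper.
2. Add 5 mL of 10% (v/v) acetic acid to all of them, whatever their appearance, making sure it reaches the whole ring. After an hour, read at 570 nm against the acid. If color remains, repeat across the set until readings are near the blank.
3. Process cell-free vials at each DNA dose as blanks, and make dye standards in both solvents.
4. Convert each reading to mass by multiplying corrected absorbance by dilution factor and volume, then dividing by that solvent's slope.
5. Plot each fraction and their sum against dose.

If ethanol recovered the same share throughout, your curve's shape stands. Otherwise, shortlist doses from the totals. Check attached cell numbers independently before ordering, since DNA itself takes up the stain.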